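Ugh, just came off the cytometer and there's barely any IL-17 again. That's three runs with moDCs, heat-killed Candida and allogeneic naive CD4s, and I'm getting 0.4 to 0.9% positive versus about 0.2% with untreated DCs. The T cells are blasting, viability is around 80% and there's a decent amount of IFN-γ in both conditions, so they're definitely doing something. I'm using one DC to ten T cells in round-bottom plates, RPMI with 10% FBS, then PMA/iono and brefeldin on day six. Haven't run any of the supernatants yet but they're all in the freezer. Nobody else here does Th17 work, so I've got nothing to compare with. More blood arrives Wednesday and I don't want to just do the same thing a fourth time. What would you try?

I'd run memory CD4s alongside the naive cells on Wednesday. Under 1% IL-17 is normal for human naive cells at day six, and most Candida Th17 responses come from memory cells. Use autologous ones if possible, to avoid the allogeneic IFN-γ background.

Before then, run IL-17A on your frozen supernatants, plus IL-1β, IL-6 and IL-23 if you have DC supernatants. If those three are low, titrate the Candida and include curdlan DCs.

For the naive cells, try IMDM, adding IL-1β and IL-23 (20 ng/ml each) and anti-IFN-γ to one arm. Feed with low-dose IL-2 from day five and read around day twelve. If only the supplemented arm improves, the cytokine environment is limiting. If even memory cells are negative, check your restimulation and IL-17 antibody.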